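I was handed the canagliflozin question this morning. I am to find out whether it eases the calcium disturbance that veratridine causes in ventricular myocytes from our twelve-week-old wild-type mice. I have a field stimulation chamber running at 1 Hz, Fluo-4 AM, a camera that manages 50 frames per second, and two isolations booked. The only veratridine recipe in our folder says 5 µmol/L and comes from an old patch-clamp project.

That recipe was written for cells whose voltage and sodium were controlled. Mine will be intact and beating, so a slight persistent influx can accumulate and load them with calcium through the exchanger. At 5 µmol/L I would expect irreversible hypercontracture and nothing left to rescue.

I will begin at 20 nmol/L, which is 250 times lower, and expect extra transients within minutes. That figure has only narrow support, so the first isolation goes to checking it. If cells start balling up, I will dilute further. If they keep perfect time, I will edge upward. I need persistent extra events in cells that last the whole run.

Using only cells that are regular at baseline, I will apply veratridine, add canagliflozin, and then remove canagliflozin, allowing three minutes each. I will film the last 50 seconds without gaps and count peaks lacking a logged stimulus, since averaging would hide them. My effect size is 1 − (mean count with both)/(mean count with veratridine only).

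I also want events to rebound, 10 µmol/L ranolazine to reduce them, and a canagliflozin-only control. Even then, claiming late current block will require current recordings.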